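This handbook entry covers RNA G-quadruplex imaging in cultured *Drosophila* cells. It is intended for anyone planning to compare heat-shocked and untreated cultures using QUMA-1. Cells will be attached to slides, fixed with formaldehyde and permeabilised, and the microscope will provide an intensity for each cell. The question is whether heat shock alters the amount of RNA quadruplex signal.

Establish what the dye detects before comparing cultures. QUMA-1 is RNA-selective in human cells, but in fixed *Plasmodium falciparum* much of its signal looks nuclear and is DNase-sensitive, so whole-cell brightness there overstates RNA. The evidence is limited and qualitative. Whether fly cells behave this way is not established, and these steps check it.

1. Prepare three parallel slides from each culture. Both conditions need a full set, because a difference between them might come from either RNA or DNA.
2. Give one slide 0.12 U/µl DNase, the second 5 U RNase A with 20 U RNase T1, and the third buffer alone. Incubate for 1 h at 37°C. These amounts are workable in parasites. The buffer slide shows what remains after the same handling without enzyme.
3. Wash three times for 5 min in PBS, adding 1 µM QUMA-1 and 2 µg/ml DAPI to the final wash. Rinse in RNase-free water to avoid unintended RNA loss.
4. Inspect DAPI first. It locates nuclei and confirms DNA digestion, without which survival of the QUMA-1 signal after DNase tells you little.
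5. Image comparable cells at identical settings, so that exposure differences cannot imitate digestion.
6. Compare each digest with its buffer slide. If DNase removes much of the signal, total intensity does not measure RNA. If neither enzyme removes it, suspect background or failed digestion.
7. Identify the signal that RNase removes and DNase spares. Call it candidate RNA quadruplex signal, since enzymes reveal the type of nucleic acid and do not prove its fold. Weak signal does not establish that quadruplexes are absent.

Do not substitute the antibody BG4 for these controls, as it also binds DNA quadruplexes.

Base the heat-shock comparison on the signal from step 7. If the digests were omitted, record dye fluorescence and draw no conclusion about RNA quadruplex abundance.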